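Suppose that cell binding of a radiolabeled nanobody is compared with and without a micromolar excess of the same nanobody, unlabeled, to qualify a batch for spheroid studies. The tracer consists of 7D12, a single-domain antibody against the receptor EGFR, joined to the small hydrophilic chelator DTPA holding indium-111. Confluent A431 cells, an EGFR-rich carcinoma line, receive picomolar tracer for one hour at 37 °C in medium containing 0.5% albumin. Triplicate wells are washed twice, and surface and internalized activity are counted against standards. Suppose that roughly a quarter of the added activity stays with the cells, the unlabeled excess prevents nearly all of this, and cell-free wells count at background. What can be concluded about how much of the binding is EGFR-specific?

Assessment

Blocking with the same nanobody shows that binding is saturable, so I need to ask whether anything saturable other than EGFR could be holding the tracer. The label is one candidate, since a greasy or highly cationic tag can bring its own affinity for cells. Does this tracer carry anything of that kind? Its only addition is indium-DTPA, which is small and hydrophilic, with no cationic peptide or greasy group to hold it against a membrane. The chemistry gives me no reason to expect such sticking.

Could EGFR alone hold a quarter of the input? A431 cells carry roughly two million copies each, so an illustrative million cells in a milliliter would supply about 3 nM receptor. With a dissociation constant around 10 nM, the bound fraction would be 3 divided by 13, which fits. A micromolar competitor should then block almost everything, as it does, and nothing points to a second target of comparable capacity. The cell-free wells exclude adsorption to plastic, and cells drink far too little medium in an hour to matter. Tracer internalized with the receptor still counts as specific.

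I am confident that nearly all the binding is EGFR-specific. Total minus blocked binding is an adequate estimate, close to a quarter of the added activity, and the batch can go forward to the spheroid studies.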